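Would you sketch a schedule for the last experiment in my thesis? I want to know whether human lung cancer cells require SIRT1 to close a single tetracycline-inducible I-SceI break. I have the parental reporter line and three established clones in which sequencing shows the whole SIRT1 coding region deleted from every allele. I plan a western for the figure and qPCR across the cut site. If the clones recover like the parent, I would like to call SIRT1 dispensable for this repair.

Your design supports that reading. Unchanged repair is ambiguous after siRNA, because in human cancer cells a strong bulk knockdown can leave substantial SIRT1 ChIP signal at a single induced break. Your clones have no SIRT1 coding sequence, so no cell in those cultures has any enzyme to bring to the cut. The ordinary comparison answers your question.

1. Seed the parent and the three clones at matching densities, with a dish for each harvest. Plan three independent runs.

2. Lyse a spare dish of each line and blot for SIRT1 and a loading control to make your figure panel.

3. Induce I-SceI, starting with 1 µg/ml tetracycline for 4 hours. Wash the cells and return them to tetracycline-free medium.

4. Collect uninduced cells and cells at 0, 4, 16, 24 and 48 hours after washout, and extract genomic DNA.

5. Run qPCR with one primer pair spanning the site and another at an uncut reference locus. For each sample, calculate ΔCt as the spanning Ct minus the reference Ct. Subtract the same line's uninduced ΔCt to obtain ΔΔCt. The relative amount of continuous template is 2^(−ΔΔCt).

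6. Plot that amount against time. The drop reflects cutting and the subsequent rise reflects rejoining. Express recovery as a fraction of each line's own drop.

7. Calculate the difference in recovery between each clone and the parent, with a confidence interval based on the independent runs.

With matching recovery, put the western beside the curves and write that SIRT1 is dispensable for rejoining this break in these lung cancer cells, within the sensitivity of the assay.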